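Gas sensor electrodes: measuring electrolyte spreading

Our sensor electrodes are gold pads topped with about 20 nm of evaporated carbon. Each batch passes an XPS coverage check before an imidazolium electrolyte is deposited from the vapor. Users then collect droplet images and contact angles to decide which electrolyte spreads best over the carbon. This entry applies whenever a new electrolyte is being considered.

1. Inspect the carbon after dosing, using SEM at 20,000–100,000× between droplets and inside pinholes. Ionic liquid can lift a coating that passed XPS, leaving droplets on gold.

2. Profile suspect patches by AFM, because steps near 20 nm indicate missing carbon.

3. Find each electrolyte's limit with doses spanning 25–200 monolayers. Expect openings by roughly 100–200 on indium tin oxide, but that largely qualitative guide may not transfer to gold.

4. Compare electrolytes at one dose all coatings survive, away from edges, where liquid creeps underneath. Angles from damaged pads describe an altered surface.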